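Removing a reporter's lysines is supposed to spare it from disposal when it stalls on a ribosome, so that its aggregation can be studied. Lysine-free GFP, however, is scarce, possibly because it misfolds. A carrier that tolerates the change is a better starting point.

Replacing phosphorylation sites with alanine is supposed to reveal what the phosphates do. It can also weaken binding at neighbouring motifs, probably because partners touch those residues, making phosphorylation seem too important. Both edits damage something that the experiment needed intact.

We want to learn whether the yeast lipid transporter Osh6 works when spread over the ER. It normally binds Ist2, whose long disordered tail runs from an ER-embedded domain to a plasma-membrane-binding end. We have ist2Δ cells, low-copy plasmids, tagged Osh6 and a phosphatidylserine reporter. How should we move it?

The tempting edit is to cut off Ist2's far end, but a piece with one known role may have another.

| Edit | Intended loss | Possible extra loss |
|---|---|---|
| Remove lysines | Disposal | Reporter abundance |
| Substitute alanines | Phosphorylation | Partner binding |
| Delete Ist2 residues 878–946 | Tethering | Usable Ist2 |

Poor transport could thus persuade you that Osh6 cannot work from the general ER, when it never got there.

The analogy cannot tell you how Ist2 fails. In practice, the truncation can mislocalize and look aggregated even under its own promoter. Supplying a different plasma membrane anchor rescues it, so the tail apparently needs fastening at each end. Not all labs agree, so image the truncation beside full-length Ist2 as a comparison.

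For the main construct, change carriers. Attach Ist2 residues 704–761, which bind Osh6, to a well-behaved ER resident, with roughly 23–40 residues of spacer on the membrane side. Build several versions, since this is an untested proposal. Before reading the lipid reporter, confirm overlap with an ER marker, including the nuclear ring, and recruitment of Osh6 beyond that of a binding-site mutant.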